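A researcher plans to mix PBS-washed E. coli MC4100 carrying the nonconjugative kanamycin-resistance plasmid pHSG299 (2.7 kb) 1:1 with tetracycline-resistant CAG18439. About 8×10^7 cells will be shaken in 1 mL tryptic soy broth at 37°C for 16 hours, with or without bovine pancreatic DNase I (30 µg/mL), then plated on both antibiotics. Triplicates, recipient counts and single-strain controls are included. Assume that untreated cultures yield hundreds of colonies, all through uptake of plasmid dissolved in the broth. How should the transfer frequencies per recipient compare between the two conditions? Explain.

Consider a plasmid molecule leaving a lysed donor. Under your assumption it drifts freely in the broth until a recipient takes it up, and E. coli does this very inefficiently, so most encounters lead nowhere. In the treated tube it spends that wait surrounded by roughly 1 µM DNase I, a large amount of enzyme for the little DNA released. It needn't be digested completely, since one double-strand break removes nearly all of its transforming ability.

The main question is whether the enzyme works in that culture. DNase I needs magnesium and calcium, and tryptic soy broth is saltier and poorer in these ions than an ideal reaction buffer. Still, its digests supply divalent cations, it contains no strong chelator such as EDTA, and 30 µg/mL is a generous dose. Activity would have to fall by orders of magnitude to leave most plasmid intact. Some loss over 16 hours is plausible, but K-12 strains secrete little protease, and crowding does not itself inactivate the enzyme. That could allow a few late transformants, but is unlikely to restore the untreated frequency.

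From the recipient's side, little else changes. DNase stays outside the cell, so it should neither hinder growth nor touch plasmid already inside, and your recipient counts correct for modest growth differences. Uptake after plating is also an unlikely escape route, because the dissolved DNA has already been exposed to enzyme and the recipient meets kanamycin before it can express resistance.

You should therefore see a much lower transfer frequency per recipient with DNase I, with similar total recipient counts. As a rough expectation, hundreds of colonies should fall by tenfold to a hundredfold or more, leaving few or none, because the plasmid is destroyed in transit. If none appear, report the frequency as below the detection limit set by the number of recipients plated.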